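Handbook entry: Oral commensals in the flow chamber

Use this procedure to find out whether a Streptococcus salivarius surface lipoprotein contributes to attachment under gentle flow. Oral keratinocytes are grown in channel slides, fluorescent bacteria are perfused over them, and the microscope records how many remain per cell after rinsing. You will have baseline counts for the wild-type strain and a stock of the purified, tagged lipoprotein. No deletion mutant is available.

1. Before perfusing the stock as a blocker, measure its binding to keratinocytes and to streptococci separately by flow cytometry, against antibody-only controls. A protein that grips both can capture passing bacteria, and this bridging can overwhelm any blocking.
2. If both stain, express the predicted ligand-binding domain without the N-terminal region. Omitting only the signal peptide may leave bacterial binding intact. If only keratinocytes stain, use the stock.
3. Verify that the fragment stains keratinocytes and leaves bacteria at background, moving its boundaries if necessary. The whole interpretation depends on this check.
4. Run parallel channels with fragment, full-length protein and an irrelevant protein at identical shear, so that blocking and bridging can be distinguished. Supply 0.1–10 µg/ml with the bacteria for an hour, going higher if the fragment has not saturated the cells.
5. Divide bacteria per cell by the irrelevant-protein value to get R. Percent inhibition is 100 × (1 − R).
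6. Read the channels together. R below one for the fragment and above one for the full-length protein supports bridging and a role in attachment. Confirm genetically when possible, because paralogs may share sites.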